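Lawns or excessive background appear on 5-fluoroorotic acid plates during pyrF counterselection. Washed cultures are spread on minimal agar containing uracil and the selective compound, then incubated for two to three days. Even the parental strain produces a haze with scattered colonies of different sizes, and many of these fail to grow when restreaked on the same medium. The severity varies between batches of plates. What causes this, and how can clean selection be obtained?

The likeliest cause is too little active 5-FOA in the plates, made worse by heavy inocula. Batch variation points to preparation, and colonies that fail on restreaking are mostly sensitive cells that survived through crowding.

5-FOA dissolves poorly and should not be autoclaved. Dissolve it completely in DMSO at 100 mg/ml, add it to agar cooled to about 55°C and mix thoroughly. Store plates cold and dark, and use them within two weeks. Keep the pH consistent, since selection generally weakens as it rises.

Excess uracil can also protect sensitive cells, so start at about 20 µg/ml and omit yeast extract. The 5-FOA dose depends on the organism, so compare 0.25, 0.5, 1 and 2 mg/ml.

To separate these causes, spot tenfold dilutions of the parent and a known pyrF mutant on old and fresh plates. Parental growth at low density indicates weak selection, while haze only in dense spots indicates crowding. Choose the lowest dose that suppresses the parent and spares the mutant, then spread about 100,000 to a million cells per plate, plus dilutions.

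Pick colonies as soon as the mutant control grows, restreak, and confirm by uracil auxotrophy and PCR, since spontaneous pyrF or pyrE mutants also survive. If no dose separates the controls, switch to another counterselection, such as sacB.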